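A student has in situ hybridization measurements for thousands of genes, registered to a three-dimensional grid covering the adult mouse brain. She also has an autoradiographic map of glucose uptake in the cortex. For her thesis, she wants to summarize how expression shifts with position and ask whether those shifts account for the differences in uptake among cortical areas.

Question 1: Which voxels should define her gradients?

She should use the whole brain. Cortex alone is comparatively uniform, whereas contrasts between structures can expose axes running through it.

Question 2: When does she restrict the data to cortex?

She first fits partial least squares from expression to standardized (|x|, y, z). Then she averages the cortical scores by area and regresses uptake on them.

Question 3: Is improvement guaranteed?

No. It is unestablished in mice, which may show only two clear gradients. She should bootstrap the R² difference against cortex-only fitting.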